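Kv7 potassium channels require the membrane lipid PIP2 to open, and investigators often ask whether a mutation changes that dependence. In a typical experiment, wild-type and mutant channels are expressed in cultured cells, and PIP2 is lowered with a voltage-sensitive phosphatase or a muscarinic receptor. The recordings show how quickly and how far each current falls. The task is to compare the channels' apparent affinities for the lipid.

How much PIP2 a channel needs and how quickly it responds to losing PIP2 are different properties. Decay reflects affinity only when channels equilibrate rapidly with the membrane or a mutation chiefly alters unbinding. Otherwise, a mutant may resist both treatments despite an increased requirement.

The direction is established by adding lipid. Express each channel with and without the synthetic enzyme PIP5K, using equal channel DNA and matching subunits. Measure current density at a saturating potential, such as +40 mV, and divide the supplemented mean by the basal mean. A channel already near saturation gains little, whereas one short of PIP2 may gain severalfold. Given normal surface expression, a small basal current that is fully restored to wild type supports lower apparent affinity, however slowly it decays. Partial restoration is ambiguous. Report decay and recovery as separate half-times, since even their ratio can point the wrong way.

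This exception rests on two substitutions at a single position, and rescue reflects gating as well as binding. Important conclusions warrant diC8-PIP2 concentration-response measurements in excised membrane.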